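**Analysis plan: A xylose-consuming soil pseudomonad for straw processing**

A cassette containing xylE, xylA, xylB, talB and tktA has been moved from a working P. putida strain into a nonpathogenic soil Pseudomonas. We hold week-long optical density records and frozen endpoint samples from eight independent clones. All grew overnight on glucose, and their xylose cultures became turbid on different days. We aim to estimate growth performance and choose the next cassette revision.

A growth curve describes whichever cells take over the culture, and after a long, uneven delay those may be mutants. Their rate cannot safely be assigned to our design. We will therefore look for a harmful or overactive component before increasing transport or expression. For example, in P. taiwanensis with a XylE-containing xylose module, araCBAD supports good arabinose growth, but adding even one natively controlled araE copy impairs it. Experience varies among labs, so our host needs its own test.

1. We will tabulate lag separately from the exponential slope of ln(OD) against time.
2. We will retest endpoint colonies on xylose and sequence prompt growers from separate cultures, examining the cassette first.
3. Repeated stops or frameshifts will nominate a gene for removal. Missense changes will prompt a deletion test. If deleting a mutated xylB abolishes growth, for instance, its function is still needed, although reduced activity would remain a hypothesis.
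4. We will reconstruct the change in the unevolved strain and adopt it only when lag and rate both match the evolved isolates.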